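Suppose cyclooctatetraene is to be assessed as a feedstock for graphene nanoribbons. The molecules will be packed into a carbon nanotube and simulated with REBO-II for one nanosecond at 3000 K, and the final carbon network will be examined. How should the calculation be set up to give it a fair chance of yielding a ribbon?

Start by raising only the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹. Bound hydrogen blocks fusion, and a larger exponent loosens it, cutting the isolated bond to about 3.8 eV. Slightly more weakening can produce clumps or cages, so the window is narrow. Cages contain hexagons too, so measure planarity alongside hexagon count.

This is established for five-membered, six-membered and fused rings in an (18,0) tube. For your eight-membered ring, compare 1.4344, 1.54 and 1.60 on three shared packings, refine by 0.01 if necessary, and keep the lowest value repeatedly giving flat ribbons.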